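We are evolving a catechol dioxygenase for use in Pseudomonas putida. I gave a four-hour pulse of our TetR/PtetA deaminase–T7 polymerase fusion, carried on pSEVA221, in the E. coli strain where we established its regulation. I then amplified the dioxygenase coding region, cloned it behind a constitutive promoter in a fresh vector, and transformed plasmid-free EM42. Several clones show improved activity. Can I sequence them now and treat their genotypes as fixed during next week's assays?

Yes, you can handle them as ordinary clones. Continued mutagenesis would be a concern if the mutator plasmid had entered P. putida. Its Tet cassette can be close to fully active there without inducer, even at low copy, so withholding anhydrotetracycline might stop nothing. That behaviour is not widely confirmed, and Tet results differ between labs, so test the exact cassette and backbone with GFP if you ever transfer it.

You moved only the amplified dioxygenase gene. The fusion and its regulator stayed behind in E. coli, and your EM42 cells have no mutator to switch off.

Streak each candidate to single colonies, freeze a stock, and sequence the gene and promoter from that same culture. Start next week's assays from those stocks. Include the parental enzyme in the same vector, use at least three independent cultures per clone, and normalise activity to total protein. Then retransform the best plasmids into fresh EM42 and assay them again to confirm that the improvement travels with the plasmid.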